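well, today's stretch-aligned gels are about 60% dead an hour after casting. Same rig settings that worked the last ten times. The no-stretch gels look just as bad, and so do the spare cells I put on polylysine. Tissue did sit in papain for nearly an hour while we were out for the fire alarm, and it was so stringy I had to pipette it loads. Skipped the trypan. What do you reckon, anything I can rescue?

It's almost certainly the dissociation, and I'd write this batch off for quantitative work. The polylysine cells saw neither collagen nor stretch, so leave the rig settings alone. The long papain sit probably damaged cells, their released DNA made everything stringy, and the extra pipetting finished many off.

If you have undigested tissue kept cold, start again with that. Leftover suspension is worth treating with DNase I, spinning through 4% BSA at about 200 g for five minutes, counting and plating densely. Don't try extracting cells from the gels. Give a couple a gentle medium change and look tomorrow, as they may do for alignment checks or staining practice. Meanwhile, book more tissue.

Next time, use your usual digest time, typically 15 to 30 minutes for embryonic tissue, with DNase at about 100 U/ml. If it's stringy, add fresh DNase and wait a couple of minutes before triturating, keeping to around ten gentle strokes. Do the trypan count and aim for at least 85% viability before casting.

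If you're interrupted again and it's safe to take a moment, put the tube on ice to slow the digestion.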